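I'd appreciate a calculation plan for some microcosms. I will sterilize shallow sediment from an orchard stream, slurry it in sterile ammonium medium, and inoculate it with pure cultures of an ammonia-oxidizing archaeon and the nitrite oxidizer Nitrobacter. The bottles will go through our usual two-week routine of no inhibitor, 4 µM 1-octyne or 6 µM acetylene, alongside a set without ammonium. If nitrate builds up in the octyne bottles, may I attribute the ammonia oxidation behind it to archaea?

Yes, you may. That attribution goes wrong in ammonium-amended slurries of shallow stream sediment that still contain their native community. There, ammonia-oxidizing bacteria continue to multiply under the standard octyne dose, and treating all the nitrate as archaeal overstates what archaea do. Such experiments need bacterial amoA growth measurements before anyone names the group responsible.

Your sediment will be sterilized, and the only ammonia oxidizer you are putting back is an archaeon. Nitrobacter merely converts the resulting nitrite to nitrate. However well or badly octyne works in this material, there will be no bacterial ammonia oxidizers for it to miss, so tracking their growth would add nothing.

Run the four treatments as planned. At each sampling, add nitrite to nitrate so that any lag in Nitrobacter activity does not lower your estimate. Fit the accumulation over time for each bottle, using the acetylene bottles as the background. Then report the background-corrected rates, with and without octyne, as archaeal ammonia oxidation.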